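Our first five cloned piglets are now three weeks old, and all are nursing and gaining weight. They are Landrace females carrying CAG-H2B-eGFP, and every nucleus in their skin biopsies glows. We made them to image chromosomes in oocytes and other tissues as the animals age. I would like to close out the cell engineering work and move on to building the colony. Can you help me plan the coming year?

Keep the engineering going and postpone expansion. Piglets with this construct can thrive initially, then need euthanasia for neurodegeneration between three and five months. Arrange regular veterinary gait checks and humane endpoints now.

Meanwhile, target a promoterless IRES-H2B-eGFP to the ACTB 3′ untranslated region in fresh fibroblasts, leaving actin and its polyadenylation signal intact, and clone confirmed heterozygotes. This roughly halves fluorescence while permitting chromosome imaging and healthy reproduction. Lower histone fusion dosage probably explains the benefit, but that remains uncertain, so observe the new founders and their offspring well beyond five months too.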